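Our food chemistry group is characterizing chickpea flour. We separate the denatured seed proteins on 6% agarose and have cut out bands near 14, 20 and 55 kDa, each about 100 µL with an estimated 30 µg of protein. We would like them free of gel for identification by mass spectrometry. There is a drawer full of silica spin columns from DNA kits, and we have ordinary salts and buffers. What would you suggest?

Those columns will work, provided you add a thiol before melting the slices. Under DNA kit conditions, protein tends to bind and then resist elution, perhaps through oxidative crosslinking during heating. Reductant supplied only at elution does not put that right.

Cover each slice with 1 mL of 7.5 M NaI and 0.4 mL of 3.75 M NaCl. The resulting 5 M iodide and 1 M chloride bind protein better than guanidine buffer, and your agarose falls to an acceptable 0.4%. Now add 15 mg of fresh DTT, which makes about 1%. Adjust to just under pH 5 for a modest gain with the two smaller proteins.

Warm until the gel disappears and no longer, then spin it through in portions. Wash with absolute ethanol, as the kit's aqueous wash can remove protein. Release it with 0.1% SDS in 20 mM Tris at pH 8, and remove the detergent before mass spectrometry.

The size of the DTT benefit is not well established. Process a known load with and without it, and quantify the eluates against an input dilution series.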